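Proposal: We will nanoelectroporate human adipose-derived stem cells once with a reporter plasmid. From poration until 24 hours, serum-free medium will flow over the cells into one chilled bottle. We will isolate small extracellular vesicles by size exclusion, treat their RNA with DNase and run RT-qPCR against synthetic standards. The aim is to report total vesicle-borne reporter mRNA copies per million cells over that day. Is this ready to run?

Review: A single stimulus is being judged by one measurement a day later. Responses that surge and subside can look feeble under such a design, provided that the surge goes uncollected or is averaged with the quiet hours. In these cells, vesicle mRNA peaks at around 8 hours and drops while particles are still pouring out, so a day's pool would understate the best loading per vesicle.

Your quantity, however, is a total, and the bottle receives everything from the moment of poration. A copy released early counts just as much as one released late, and poorly loaded particles subtract nothing from the sum. The early peak may well occur, but it cannot change your answer. Run the plan as written, and assay the one bottle at 24 hours.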